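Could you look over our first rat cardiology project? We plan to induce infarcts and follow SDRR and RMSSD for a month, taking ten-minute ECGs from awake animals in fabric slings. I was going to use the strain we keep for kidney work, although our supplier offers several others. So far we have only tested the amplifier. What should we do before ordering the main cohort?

First find out how much variability your healthy rats retain in those slings, and let that decide the strain.

Mice show why convenience is a risky guide. Restrained C57BL/6 animals have such regular heartbeats that infarction hardly changes either index. Their F1 hybrids with 129/Sv have about three to four times as much variability and can lose 60–80% of it, although you must budget for around half dying. Even in mice the evidence is mixed between labs, and none of those figures can be assumed for rats.

1. Acclimatise a few rats from your colony and from alternative strains, then record exactly as planned.
2. Record again after atropine plus propranolol, at rat doses agreed with your veterinarian, to estimate how much variability is autonomic.
3. Favour a strain with a high baseline well above its blocked value. A percentage drop alone can flatter a low starter.
4. Run a small infarct-versus-sham pilot to check that a decline appears.
5. Calculate the survivors needed, then divide by your expected survival fraction to set the order.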